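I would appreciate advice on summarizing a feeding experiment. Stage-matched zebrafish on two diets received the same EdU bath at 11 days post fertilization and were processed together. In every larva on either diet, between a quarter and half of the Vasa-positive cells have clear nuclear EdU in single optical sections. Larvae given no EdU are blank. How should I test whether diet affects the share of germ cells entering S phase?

Calculate 100 × EdU-positive germ cells / all germ cells for each larva, scoring blind. Compare diets with a model that accounts for shared tanks, and report the difference with its confidence interval.

EdU becomes misleading when multiplying larval germ cells stay blank beside labeled soma, and amplified phospho-histone H3 staining is then the better readout. This varies among laboratories, so the thing to check is labeling in the germ cells themselves. Yours label clearly on both diets, which settles that concern. You can analyze the images you have.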